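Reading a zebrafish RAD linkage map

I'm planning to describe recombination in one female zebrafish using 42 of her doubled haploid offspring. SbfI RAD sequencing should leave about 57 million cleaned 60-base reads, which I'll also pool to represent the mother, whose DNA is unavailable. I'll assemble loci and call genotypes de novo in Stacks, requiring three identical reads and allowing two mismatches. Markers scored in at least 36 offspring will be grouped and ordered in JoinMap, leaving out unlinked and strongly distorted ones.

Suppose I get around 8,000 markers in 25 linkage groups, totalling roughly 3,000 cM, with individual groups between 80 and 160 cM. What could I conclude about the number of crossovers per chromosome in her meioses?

Let's begin with what each fish represents. A doubled haploid carries one maternal meiotic product, copied, so every switch between maternal haplotypes marks a crossover on that chromatid. Pooling 42 offspring recovers both of the mother's alleles, and 25 groups matches the haploid chromosome number. Our 3,000 cM then means about 30 crossovers per gamete, or 1,260 in the whole panel.

We should ask whether miscalls have inflated that. An isolated wrong genotype looks like two crossovers and adds nearly 5 cM. Among roughly 330,000 genotypes, about 100 such errors would add 500 cM, so a low rate could matter. But we have about 1.4 million reads per fish over some tens of thousands of tags, or roughly 20-fold coverage. More importantly, every fish is homozygous, so the usual RAD error of missing one allele in a heterozygote cannot occur. Low coverage mostly gives missing data, and a false call needs several reads matching the other allele. Our total is also about what is expected for female zebrafish, which argues against major inflation. Checking for single-marker double switches would confirm this.

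Could we be missing crossovers instead? Markers average under 0.4 cM apart, so few will hide between them. Chromosome tips, stretches where the mother is homozygous and discarded distorted regions could lose some, but 25 substantial groups suggest that the loss is modest.

We can therefore conclude that she averaged about 1.2 crossovers per transmitted chromosome. Since each crossover involves two of four chromatids, that is about 2.4 per bivalent, or roughly 60 per meiosis. The group lengths correspond to about 1.6 to 3.2 per bivalent, but each rests on only around 50 events, giving a rough standard error of 15 cM. Much of that spread could be sampling, so the overall average is firmer than any ranking of chromosomes.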